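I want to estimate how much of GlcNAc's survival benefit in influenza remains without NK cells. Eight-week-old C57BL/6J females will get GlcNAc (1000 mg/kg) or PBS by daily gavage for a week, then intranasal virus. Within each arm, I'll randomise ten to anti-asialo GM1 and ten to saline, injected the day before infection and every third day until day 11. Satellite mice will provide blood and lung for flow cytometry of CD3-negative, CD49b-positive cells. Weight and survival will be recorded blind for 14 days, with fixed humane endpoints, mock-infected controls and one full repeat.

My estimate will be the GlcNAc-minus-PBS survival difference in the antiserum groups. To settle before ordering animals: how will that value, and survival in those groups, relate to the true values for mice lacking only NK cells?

The estimate equals the NK-free value only if the antiserum removes nothing else that affects survival. Asialo GM1 is not restricted to NK cells. It is also present on basophils and some T cells, notably activated, virus-specific CD8 cells. Sparing most naive T cells in an uninfected mouse would therefore offer little reassurance.

The schedule makes this important. Injections on days 5, 8 and 11 coincide with CD8 effectors expanding, entering the lung and clearing influenza, which is also when survival is decided. The saline groups don't share this loss, and counting CD3-negative, CD49b-positive cells would confirm NK depletion without revealing it. Repeating the experiment would reproduce the same bias.

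Losing effectors should delay clearance and tend to lower survival in both antiserum groups. That need not cancel on subtraction. Any GlcNAc benefit that depends on CD8 cells would be lost too, and pushing both groups towards zero survival would compress even an unrelated benefit. The gap could instead widen if NK-free mice would otherwise nearly all survive, so it is not a strict lower bound.

Before ordering, I should switch the main depletion to anti-NK1.1 (PK136), which works in C57BL/6J, with an isotype control. It also affects NKT cells, ILC1s and some activated T cells, so the satellite panel needs CD4, CD8 and influenza-tetramer counts around day 8, plus NKp46 to verify depletion. An Ncr1-based genetic depletion would provide stronger confirmation.

As currently planned, survival in the antiserum groups will probably be lower than in mice lacking only NK cells, and the difference will most likely understate the benefit that remains, by an amount this design cannot determine. A vanished benefit would show dependence on antiserum-sensitive cells, but would not establish that GlcNAc needs NK cells.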